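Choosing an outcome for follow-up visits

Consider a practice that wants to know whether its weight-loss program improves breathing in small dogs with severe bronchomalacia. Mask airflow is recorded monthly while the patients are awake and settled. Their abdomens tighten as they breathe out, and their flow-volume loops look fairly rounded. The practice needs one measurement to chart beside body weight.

Abdominal effort despite an unscooped loop is the telling detail. Such dogs may empty rapidly and then sustain a faint flow, which occupies much time but hardly any loop width. Loop scores could therefore miss a change. Chart the share of expiratory time remaining once flow has fallen below 25% of its peak, ending at the next sustained inspiration. Use the median of five to ten steady breaths without leaks or pauses, and confirm early emptying on a volume-time plot. This index's responsiveness to treatment is unproven, so compare it with clinical signs.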